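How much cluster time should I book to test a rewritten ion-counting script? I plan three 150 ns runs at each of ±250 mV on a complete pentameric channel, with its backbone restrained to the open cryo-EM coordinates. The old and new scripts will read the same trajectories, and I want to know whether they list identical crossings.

Best answer: The thing that could enlarge your booking is holding an entire protein in its starting shape. That preserves any constricted access routes, and in these channels tight extracellular fenestrations can cut inward current severalfold. A conductance estimate would call for microsecond relaxation runs first.

But that error misleads only when the current is taken to describe the real channel. Your scripts read identical frames, so they should agree however unrealistic the current is.

Book the 900 ns you planned, plus routine equilibration, and keep the deposited restraints. Give both scripts the same boundary definitions, and compare their lists by ion, time and direction.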